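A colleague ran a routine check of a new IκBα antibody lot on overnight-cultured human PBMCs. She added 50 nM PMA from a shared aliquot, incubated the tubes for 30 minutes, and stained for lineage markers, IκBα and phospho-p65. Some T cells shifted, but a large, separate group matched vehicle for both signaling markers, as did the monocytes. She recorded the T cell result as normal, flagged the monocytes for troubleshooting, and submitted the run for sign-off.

The flag belongs on the T cells. A partial response seems plausible because cytokine protocols pair PMA with ionomycin, yet PMA by itself should engage NF-κB across practically the entire T and B cell populations. Protein kinase C supplies the necessary signal to IκB kinase. Quiet monocytes are normal here, provided they respond to LPS.

She should repeat with fresh PMA, a 37°C water bath and prompt fixation, adding an LPS tube. Sign-off should wait until both lymphocyte populations show IκBα loss and phospho-p65 gain with no large group left behind.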